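An epidemiologist would naturally assume that counting every heart attack inpatient compares countries fairly. Yet where emergency department deaths are billed as outpatient visits, the earliest deaths never enter the records, and mortality looks low. My note on this reading is that an entry rule tied to the outcome skews the rate.

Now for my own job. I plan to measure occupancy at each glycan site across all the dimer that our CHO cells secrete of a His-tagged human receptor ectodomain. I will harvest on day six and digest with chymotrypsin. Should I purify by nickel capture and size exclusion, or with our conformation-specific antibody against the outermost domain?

The antibody is an entry rule too. Binding is admission, and poorly glycosylated dimers, if they misfold, are the patients never recorded. I would then undercount empty sites.

With HIV envelope trimer, antibody purification can add 20 percentage points or more to occupancy, even at sites distant from the epitope. For my receptor that is only a suspicion, and an antibody obstructed by a glycan could err the other way. I will use nickel, isolate the dimer peak, and confirm it on a native gel. To test the suspicion, I will put part of two independent harvests over the antibody and compare individual sites, but report the tag-purified figures for secreted dimer.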